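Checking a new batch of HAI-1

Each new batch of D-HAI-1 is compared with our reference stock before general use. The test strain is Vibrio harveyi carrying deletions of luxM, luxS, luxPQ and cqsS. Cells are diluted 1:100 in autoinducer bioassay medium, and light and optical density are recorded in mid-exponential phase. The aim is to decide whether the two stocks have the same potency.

1. Confirm the genotype, because it decides whether HAI-1 can be tested alone. In an ordinary luxM luxS mutant read early, empty AI-2 and CAI-1 receptors keep phosphorylating the shared relay. Good HAI-1 may then give only about 0.1% of the AI-2 light, despite doubling the response to low AI-2. Our strain lacks both of those receptors, so a standard single-signal titration is appropriate. Accumulating CAI-1 has no receptor to act on either.

2. Prepare matching serial dilutions of both stocks on one plate, so that they share growth conditions. Include replicates, vehicle wells and medium blanks.

3. Divide blank-corrected light by optical density to allow for differences in cell number.

4. Check that the reference gives a clear rise and plateau. Reported HAI-1 responses are mixed between labs, so your own reference curve is the benchmark.

5. Fit both curves and compare their half-maximal concentrations and plateaus. Accept the batch if they agree within normal assay variation. If it is reproducibly weaker, remake or replace the stock, since a weak response here does point to the reagent.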